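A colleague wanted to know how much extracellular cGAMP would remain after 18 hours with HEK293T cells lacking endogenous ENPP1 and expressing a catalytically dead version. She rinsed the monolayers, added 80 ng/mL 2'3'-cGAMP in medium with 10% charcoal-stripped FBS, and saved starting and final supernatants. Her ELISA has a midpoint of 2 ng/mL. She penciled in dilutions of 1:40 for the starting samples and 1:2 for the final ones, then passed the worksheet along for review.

Most people would likewise dilute the final samples lightly, assuming that serum enzymes survive charcoal treatment and destroy the nucleotide. However, stripped FBS can be devoid of cGAMP-hydrolyzing activity, and dead ENPP1 contributes none. She should anticipate nearly 80 ng/mL at 18 hours and use 80 divided by 2, or 1:40, for both collections. At 1:2, she would load about twenty times the midpoint. Because this stability is documented for only one product, she should confirm that her own lot preserves an overnight spike in wells without cells.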